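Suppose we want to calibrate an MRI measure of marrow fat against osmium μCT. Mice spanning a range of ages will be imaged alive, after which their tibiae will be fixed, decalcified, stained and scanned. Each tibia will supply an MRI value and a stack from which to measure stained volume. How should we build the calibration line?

Ordinarily we would fit every well-stained bone, but that assumes good staining means a complete reading.

Write total fat as T = P + D, the volumes above and below the tibia-fibula junction. When the proximal cortex is ruptured, the proximal reading falls short by some fraction f, while the distal reading shows no detectable loss. The scan then gives approximately (1 − f)P + D, an error of fP.

Three things follow. Since D does not contain f, distal staining cannot vouch for a bone. Since f is unknown, we cannot correct the total. And since a low reading might be real, we must identify ruptures from the wall itself.

We therefore inspect all proximal cross-sections, whatever their history, blind to age and MRI value, with contrast suited to the faint cortex. We then compare ruptured and intact bones by region, matching age, sex and batch, because the shortfall is established only in females with drug-expanded fat. We show the all-bones fit for reference and adopt the line fitted to intact tibiae.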